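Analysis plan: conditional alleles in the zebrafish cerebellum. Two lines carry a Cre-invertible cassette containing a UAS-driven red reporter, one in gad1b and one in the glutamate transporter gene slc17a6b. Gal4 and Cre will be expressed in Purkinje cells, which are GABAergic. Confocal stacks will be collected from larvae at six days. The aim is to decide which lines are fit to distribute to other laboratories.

The natural first analysis would pass lines with many red cells and reject the rest. We will not use that rule, because reporters inside genes can stay dark in cells that do not use the host gene, even with Gal4 and recombinase present.

Predictions will be registered for each locus in Purkinje cells and checked against transcript data: gad1b should label, whereas slc17a6b may not. The evidence comes from two loci in one fly neuron type, with silencing only the proposed cause, so our controls must establish what happens in fish.

A separate UAS-GFP will identify driver cells. We will report double-positive cells divided by GFP-positive cells per larva, as a minimum estimate of inversion.

From the outset, slc17a6b will also be crossed to pan-neuronal Gal4 and Cre, as will gad1b if dark. The Purkinje reagents will be tested on a reporter known to label these cells. If both controls label, a dark line passes, with its Purkinje zero documented. Failure with the broad driver prompts checks of the stock and cross. Claims about inversion in dark cells will require orientation-specific PCR after sorting.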